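Anyone measuring how a soap-like compound binds bacterial surface lipids would assume that a larger dose displaces more fluorescent probe and gives more light. I've been reading that the signal can instead peak early and decline, probably because compound and lipid form clusters that dim the probe. High doses could even reverse a ranking.

What I take from this is that self-associating materials may have humped response curves, and a single point can't tell me which side I'm on.

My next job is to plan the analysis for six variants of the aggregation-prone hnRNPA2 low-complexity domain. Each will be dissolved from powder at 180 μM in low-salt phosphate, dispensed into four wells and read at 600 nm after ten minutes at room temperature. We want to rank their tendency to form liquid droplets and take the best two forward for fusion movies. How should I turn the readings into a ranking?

Here too, sticky materials are being ranked at one heavy dose, where some may already be past their peak. The variants correspond to the compounds, and cloudiness to fluorescence. A strongly associating variant might read low, and I would discard it as barely able to condense. There is no probe to dim here, so only the pattern carries over. Nor is staying on the rising curve enough, since even the cloudiest sample may not fuse.

With the TDP-43 low-complexity domain, excess protein gives smaller, nonfusing droplets and eventually lower turbidity, so dilution can make a sample cloudier. For hnRNPA2 that is only a suspicion, but I can't take a low reading to mean that a variant is near saturation.

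I'll find the lowest concentration that gives droplets for each variant and go upward in twofold steps, matching pH and age. I'll also dilute each 180 μM sample twofold and watch for several minutes, since larger droplets would point to overshoot. Then I'll rank by where droplets first appear, and choose variants and concentrations for filming by droplet size and the fraction of contacts that merge.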